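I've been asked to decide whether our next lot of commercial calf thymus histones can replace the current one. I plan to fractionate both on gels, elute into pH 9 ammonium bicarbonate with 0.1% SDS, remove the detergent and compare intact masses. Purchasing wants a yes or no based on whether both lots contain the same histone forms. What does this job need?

My verdict depends on the cleanup. I'd normally reach for acetone, but with histones dissolved in this buffer it leaves H1 undetectable and adds +98 Da satellites. I could pass two lots without ever seeing their H1. The evidence is meager and may not apply to true eluates, so I'd need to split a sample and check both methods before trusting acetone. Trichloroacetic acid keeps H1, though it favors it, so I can't quote the ratios as lot composition. I'll precipitate both lots with about 25% TCA, allowing 30 minutes on ice.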